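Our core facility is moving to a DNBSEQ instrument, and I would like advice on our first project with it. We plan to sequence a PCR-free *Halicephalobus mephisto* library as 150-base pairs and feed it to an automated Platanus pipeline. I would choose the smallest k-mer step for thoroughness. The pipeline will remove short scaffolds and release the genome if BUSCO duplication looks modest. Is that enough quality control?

Add a test before the size filter. With Illumina reads from this species, Platanus 1.2.4 at step 1 (starting k = 21, u = 1) gives a shattered assembly about one and a half times the proper length. Most of the excess is under 1 kb, real sequence is missing, and filtering sacrifices genes. BUSCO duplication is an unreliable gate, since it rises when Platanus shatters but not when SOAPdenovo2 does.

Steps from 2 to 30 give contiguous results with those Illumina reads. That range is unconfirmed for your DNBSEQ library, so use it as a starting point:

1. Run several steps, such as 5, 10 and 20, and save the unfiltered outputs.
2. Have the pipeline print total lengths at 200 bp and 1 kb thresholds.
3. Have it align reads with BWA-MEM, call variants with BCFtools, and report heterozygous SNPs per assembled base.
4. Print GenomeScope's raw-read heterozygosity alongside.

Block release whenever a large length drop coincides with a marked shortfall in heterozygosity, and send that job back for assembly with different settings or software.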